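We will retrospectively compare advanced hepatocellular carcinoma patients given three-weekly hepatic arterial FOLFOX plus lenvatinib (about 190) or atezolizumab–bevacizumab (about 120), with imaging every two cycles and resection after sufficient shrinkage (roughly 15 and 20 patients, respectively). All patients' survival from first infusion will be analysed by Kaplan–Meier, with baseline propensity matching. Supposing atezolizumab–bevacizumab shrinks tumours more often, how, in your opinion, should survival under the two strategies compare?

Survival should probably favour atezolizumab–bevacizumab, although shrinkage is too imperfect a surrogate to predict the margin or guarantee significance.

More responses should mean more patients with controlled disease and more reaching potentially curative surgery, consistent with your resection rates of roughly 17% versus 8%. Patients must survive long enough to undergo resection, which would create immortal time bias if you grouped them by surgery. Here, however, everyone is counted from first infusion under their initial treatment. The extra resections are part of what that strategy achieves, so keep those patients in their matched groups without censoring at surgery or adjusting for it.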